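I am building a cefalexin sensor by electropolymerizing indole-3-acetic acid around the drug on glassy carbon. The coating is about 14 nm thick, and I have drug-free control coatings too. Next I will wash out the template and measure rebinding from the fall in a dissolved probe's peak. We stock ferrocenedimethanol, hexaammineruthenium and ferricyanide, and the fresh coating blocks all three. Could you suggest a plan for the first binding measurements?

Choose a probe that the film still hinders after extraction, starting with ferricyanide. Washing leaves the coating thinner and more porous, so your other two probes may react almost freely and miss rebinding, however well they are blocked now.

Check that the extracted peak, I₀, has risen but remains clearly below the bare electrode's. Incubate in probe-free cefalexin for about 30 minutes, rinse, read I, and calculate S = (I₀ − I)/I₀. Evidence for this ranking is narrow, so confirm that ferricyanide gives a large S with a clear margin over your controls.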